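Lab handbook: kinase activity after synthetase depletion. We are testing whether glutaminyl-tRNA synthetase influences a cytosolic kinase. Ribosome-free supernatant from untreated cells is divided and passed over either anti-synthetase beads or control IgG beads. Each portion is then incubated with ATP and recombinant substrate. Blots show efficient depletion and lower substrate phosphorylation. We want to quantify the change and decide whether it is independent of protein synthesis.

The synthetase is removed after lysis, from an extract without ribosomes, so neither portion is translating. Hidden translation defects matter when living cells spend days depleted of a synthetase. There, normal REDD1 and phospho-eIF2α can conceal a severe loss, which calls for direct labeling and matched inhibitor treatment. Here the standard biochemical comparison is sufficient.

1. Use equal amounts of the same starting extract, so that both portions share one cellular history.

2. Sample while product formation is linear, because a plateau hides differences in activity.

3. Divide phosphorylated by total substrate, then express this relative to the IgG control. This accounts for loading and bead handling.

4. Blot for the kinase in both portions, since it may have left with the synthetase.

5. Add back purified synthetase, alongside a buffer control. Restored activity supports a role for the enzyme itself, whereas failure may indicate that a partner was also removed.

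6. Report a reproducible difference as independent of ongoing translation in this extract. Metabolic labeling and cycloheximide titration would add nothing, because there is no synthesis to lose.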